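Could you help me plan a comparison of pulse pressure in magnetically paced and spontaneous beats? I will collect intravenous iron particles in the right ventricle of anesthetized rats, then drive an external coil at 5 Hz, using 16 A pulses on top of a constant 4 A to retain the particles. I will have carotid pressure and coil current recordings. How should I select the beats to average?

Remove the 4 A first, or you will have almost no paced beats to average. In rats at 5 Hz, a holding current one-quarter of the pulse size nearly abolishes capture, although the particles remain.

You can check by running your waveform, then brief pulses from zero without reinjecting. Only an improvement is conclusive, since capture fades anyway.

For the comparison, use square pulses, 40 ms on and 160 ms fully off, accepting washout and usually just 4–20 seconds of pacing. Average the pressure beats synchronized to those pulses, and compare them with each rat's preceding spontaneous beats.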